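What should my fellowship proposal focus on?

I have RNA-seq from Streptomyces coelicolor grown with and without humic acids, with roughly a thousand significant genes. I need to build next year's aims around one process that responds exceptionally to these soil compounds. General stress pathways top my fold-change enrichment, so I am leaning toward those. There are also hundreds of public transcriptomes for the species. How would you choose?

**Top answer**

Some bacterial genes swing widely under almost any condition, while others barely move, so fold-change enrichment favors habitual responders and can hide your best topic. Before choosing, estimate each gene's variability from diverse public transcriptomes as its standard deviation of log expression, corrected for its mean. Among significant genes, regress log10 of absolute log2 fold change on log10 variability by LOESS, separately by direction. Rerun enrichment on 10^residual + 10^(mean fitted value), restoring each gene's sign. Favor pathways that persist or emerge, and confirm your pick experimentally, since pathway-level evidence for this correction is thin.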